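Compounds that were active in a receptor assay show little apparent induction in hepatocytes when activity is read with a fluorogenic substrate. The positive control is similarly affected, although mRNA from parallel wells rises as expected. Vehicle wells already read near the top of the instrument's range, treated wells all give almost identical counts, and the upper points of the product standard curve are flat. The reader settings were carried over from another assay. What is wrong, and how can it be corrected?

The detector is almost certainly saturated because the gain inherited from the other assay is too high. Vehicle wells are already near the ceiling, so induced wells cannot read any higher. The flat standards point to the measurement itself, since they contain no cells, and the mRNA shows that the cells are responding.

1. Reread the standards and a positive control well at lower gain. If the upper standards separate and become linear, the diagnosis is confirmed. Check that the wavelengths and read position suit your product too.
2. Set the gain so that the brightest expected sample or top standard reads about 70 to 80% of full scale. Keep it fixed across plates, with standards and a cell-free substrate blank on each.
3. If the standards still flatten well below the instrument's limit, the product is concentrated enough to absorb its own excitation light. Dilute samples five- to tenfold and read them against standards in the same matrix. A twofold dilution should halve the blank-corrected signal.
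4. If the standards are linear but treated wells remain identical, check for substrate depletion. Read every few minutes for 30 to 60 minutes and use the initial slope, keeping conversion below about 10%. If the cell-free blank is high, prepare fresh substrate and protect it from light.

The saturated readings cannot be rescued mathematically. Stopped reactions or saved supernatants kept cold and dark may be worth rereading, but wells in which the reaction has continued need repeating. Before the full repeat, run just vehicle, positive control and standards to confirm that the expected induction is back.

If the positive control recovers but an individual compound still raises mRNA without raising activity, it may be inhibiting the enzyme. Wash the cells two or three times before adding substrate, and rely on mRNA for that compound if the mismatch persists, since washing will not reverse enzyme inactivation.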